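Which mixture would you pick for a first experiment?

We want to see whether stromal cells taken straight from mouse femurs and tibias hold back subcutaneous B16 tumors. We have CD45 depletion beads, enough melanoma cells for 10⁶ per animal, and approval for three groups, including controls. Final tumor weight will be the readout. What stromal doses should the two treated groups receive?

Most people would try equal numbers, then double them. Here that could make active cells look useless: equal numbers trim B16 growth only slightly, and double leaves it near control levels, whereas a tenth as many stromal cells reduces it. Not every lab gets the same result, so test this yourselves. Split one preparation to give 0.1 and 2 stromal cells per melanoma cell, with melanoma alone as group three. Look for the lowest weights at 0.1 after a fortnight. Make 10⁵ your starting dose, and move downward whenever a high ratio shows nothing.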